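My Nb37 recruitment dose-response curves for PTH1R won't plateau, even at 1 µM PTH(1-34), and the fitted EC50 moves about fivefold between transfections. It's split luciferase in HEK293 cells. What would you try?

My first bet is that peptide is being lost in your dilutions. PTH(1-34) sticks to plastic and oxidizes, and 1 µM should normally be at or near saturation. The wandering EC50 may be the same problem, since a fit without a top is poorly constrained. Use a fresh aliquot, dilute in buffer with 0.1% protease-free BSA in low-binding plastic, change tips at every step, and run half-log dilutions from 3 µM to 30 pM, plus vehicle.

Next, check timing. Low doses respond more slowly, so an early read shifts the curve right. Record 20 to 30 minutes at a steady temperature, normalize to baseline and vehicle, and integrate a fixed window.

Variable expression comes third. Use one DNA master mix, keep cell density and time after transfection constant, and try three- and tenfold less receptor, topping up with empty vector. Keep Nb37 low too, since it can perturb Gs cycling.

One plate should separate these: compare old and new dilution methods at three receptor levels, read kinetically. Include cells without added receptor and a matched solvent series, in case the top doses produce an artifact.

If it still won't plateau, test the peptide in a cAMP assay, where you should see roughly nanomolar potency or better. If it passes, compare Nb37 curves with and without the Gq/11 inhibitor YM-254890 (1 µM, from 30 minutes before agonist through the read). Nb37 membrane recruitment can also report Gq/11 activation, which might add a second phase at high PTH doses. Failing that, switch to mini-Gs recruitment, and don't report EC50s from the unfinished curves.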